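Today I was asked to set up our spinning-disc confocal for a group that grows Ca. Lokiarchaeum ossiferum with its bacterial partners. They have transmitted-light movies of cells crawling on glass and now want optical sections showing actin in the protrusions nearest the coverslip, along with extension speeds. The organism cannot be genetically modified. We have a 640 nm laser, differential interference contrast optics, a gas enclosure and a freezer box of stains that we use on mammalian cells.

A fluorescent protrusion appears only when enough probe enters the cell and binds its actin, and optical sectioning cannot supply missing label. My experience with mammalian cells is a poor guide here, because SiR-actin and FastAct_X hardly label this organism, whereas the original FastAct shows both bodies and moving protrusions. Affinity for the divergent actin may explain that, though uptake has not been ruled out. I will order SPY650-FastAct and check that the name carries no X.

I need a late exponential or stationary culture in which Lokiarchaeum exceeds a million cells per millilitre and 20% of the community. I will add stock straight to it at 1:1,000, then fill and seal a glass chamber anaerobically. The glass stays bare, since poly-L-lysine slows protrusions and crawling. I must allow at least three hours for staining. These conditions work, but they are not proven optima, and shorter incubations are unvalidated.

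At the microscope I will hold the sample near 22 °C under anoxic gas and excite at 640 nm every 10–30 seconds. The 50 ms exposure that suits LEDs does not settle my laser setting, so I will find the lowest power that reveals protrusions.

The speeds need their own chamber, because the dye cuts extension to roughly half. That figure rests on little evidence, so I will film unstained cells from the same bottle by differential interference contrast. For both sets, I will align on the cell body, draw kymographs along protrusions and divide length change by time. I will report the unstained rate as native and the stained-to-unstained ratio as the dye's effect.

Finally, unstained cells and the bacteria in the stained chamber should be dark. In separate aliquots, swinholide A should halt growth and migration at about 50 ng/ml and partly dim the signal at 100–250 ng/ml. Cytochalasin B does too little here to serve as a control.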